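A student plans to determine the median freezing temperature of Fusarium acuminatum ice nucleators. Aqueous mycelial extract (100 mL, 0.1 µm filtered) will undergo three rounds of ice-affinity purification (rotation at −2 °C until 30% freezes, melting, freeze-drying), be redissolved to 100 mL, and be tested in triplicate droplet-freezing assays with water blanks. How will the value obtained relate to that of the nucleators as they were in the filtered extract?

I first wonder how much is left behind. If nucleators merely followed the water, three 30% captures would retain 2.7%, about a fortyfold dilution. Ice-binding material should do at least roughly that well, while ordinary solutes are rejected. The ice is unlikely to saturate, since 30 g continually presents fresh surface to a tiny mass of nucleator.

Would that loss move the median? An active extract typically holds many nucleators per droplet, and their cumulative number rises by orders of magnitude over a few degrees near onset. A ten- to fortyfold loss should therefore cost roughly a degree. A collapse would require dilution to about one nucleator per droplet, which is unlikely unless the starting extract is weak.

I also consider inactivation during melting and drying. Fusarium nucleators are robust, cell-free protein assemblies that tolerate freezing and need no intact membrane, so destruction by orders of magnitude seems unlikely.

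I expect the purified median to represent the original nucleators well, probably around −5 to −7 °C, and equal to or roughly a degree colder than the filtered extract. Restoring 100 mL does not restore their concentration, so I would assay dilutions of retained extract alongside, at the same droplet volume, to quantify recovery.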